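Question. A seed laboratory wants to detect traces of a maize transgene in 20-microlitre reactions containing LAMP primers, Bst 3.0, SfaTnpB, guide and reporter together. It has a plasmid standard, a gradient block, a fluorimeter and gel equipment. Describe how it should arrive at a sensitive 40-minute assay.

Model answer. Synthesis and detection must proceed at the same temperature. Wherever one recognition event releases many signals, protecting detection tends to pay better than increasing synthesis.

Choosing the strongest ladder would favour Bst 3.0 at SfaTnpB's expense and let transgenic seed go unnoticed. At 54–65 °C, DNA accumulates but the reporter stays dark, although the mechanism is uncertain.

Since the nuclease responds to amounts that gels miss, the laboratory should search below both LAMP's conventional range and the 55 °C that SfaTnpB tolerates unaccompanied. It should scan complete reactions across 42–54 °C with 1,000 copies, comparing fluorescence with no-template controls. If primers and polymerase reduce cleavage on preformed amplicon, it should use about a third as much primer and dilute the other LAMP reagents by 30%. A template dilution series then identifies the most sensitive temperature, probably 46–48 °C, for confirmation against qPCR on seed extracts.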